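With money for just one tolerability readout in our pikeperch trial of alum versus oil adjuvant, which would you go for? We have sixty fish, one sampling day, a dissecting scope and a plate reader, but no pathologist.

I'd go for blinded scoring of abdominal lesions, with adhesions and pigment graded separately, assuming you're injecting intraperitoneally. Local lesions are the main tolerability problem with oil adjuvants, and you can score them with your dissecting scope and a little practice. Plate assays such as lysozyme can't readily separate a useful immune response from a harmful one.

Use 20 fish each for alum, oil and buffer, with the same antigen dose in both vaccines and the same volume throughout, typically 0.1 mL for fish of 30 g or more. Tag them and mix the groups across tanks so that tank effects don't pass for treatment effects. At around 20 to 22°C, I'd sample at six weeks, when adhesions should be established.

Euthanise fish in random order, note any distension and open them from the flank, lifting the wall slowly, because cutting through the injection site destroys the adhesions you want to see. Score on the Speilberg scale from 0 for no lesions to 6 for massive adhesions. That scale ignores fluid and counts pigment only at grades 5 and 6, so it can flatter a vaccine that causes few adhesions. Grade pigment as 0 (none), 1 (single spot), 2 (moderate) or 3 (extensive), checking the fat beneath the injection site, and note fluid, nodules and residue as you go. Ideally, have two people score independently, and photograph every fish. Visible oil can reveal the group, so agree on written criteria beforehand.

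The scale was developed for salmon, and farmed pikeperch can carry abundant visceral fat and may pigment differently, so open two or three known controls first to learn what normal attachments and colour look like. Compare alum with oil using a Mann-Whitney test for each score, and report the proportion with fluid and the proportion with a Speilberg score of 3 or more, a common threshold for concern. Twenty per group should reveal a large difference but may miss a subtle one.

I'd change the readout only if you're injecting intramuscularly, where sliced injection sites should be graded for lesion size, or if you must sample within a few days, when peritoneal redness and exudate are more informative. Either way, weigh the fish at both ends of the trial and keep injection site tissue, head kidney, spleen, liver and heart in 10% buffered formalin, since fish that look normal can have microscopic lesions. Both cost almost nothing, and you can send the tissue out for H&E and a fibrin stain if money turns up.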